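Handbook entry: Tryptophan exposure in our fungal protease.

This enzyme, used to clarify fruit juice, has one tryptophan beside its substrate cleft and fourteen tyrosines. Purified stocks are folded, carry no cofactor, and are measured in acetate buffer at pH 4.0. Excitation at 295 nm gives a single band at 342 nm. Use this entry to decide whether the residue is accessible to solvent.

The usual approach assigns everything excited at 295 nm to tryptophan and reads exposure from the peak and quenching slope. Its flaw is that ionized tyrosine also absorbs there and emits at 340-345 nm, imitating a partly exposed tryptophan. This matters near pH 8, because some proteins lower a tyrosine's pKa from about 10.5 to 7-8.

1. Check the working pH, since it decides whether that concern applies. The ionized fraction is 1/(1 + 10^(pKa − pH)). At pH 4.0, even a pKa of 7 gives only 0.1%. Our tyrosines are effectively neutral, so proceed with ordinary analysis.
2. Dilute the enzyme in the same buffer to an absorbance below 0.1 at 295 nm. This limits attenuation of the exciting light.
3. Scan emission from 310 to 420 nm at constant temperature. Subtract buffer and apply the instrument correction, because Raman scattering and detector response can distort the peak.
4. Read the maximum. Buried tryptophans typically emit near 330 nm or below, and fully exposed ones near 350 nm, so 342 nm suggests partial exposure.
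5. Add acrylamide in steps up to 0.2 M to test access directly. Correct for dilution and acrylamide's absorbance, since both reduce the signal without quenching.
6. Fit F₀/F = 1 + K[Q], where F₀ is the unquenched intensity and [Q] is the acrylamide concentration. Use the initial slope if the plot curves upward.
7. Repeat with N-acetyltryptophanamide as an exposed reference. Divide each slope by its unquenched lifetime where available, because longer-lived emitters are quenched more at equal accessibility.
8. Report the peak, relative quenching and pH together, because the conclusion belongs to these conditions.

Work near pH 8 would call for a tryptophan-free variant first, followed by 7-azatryptophan excited at 310 nm if the variant emitted. This assay needs neither.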